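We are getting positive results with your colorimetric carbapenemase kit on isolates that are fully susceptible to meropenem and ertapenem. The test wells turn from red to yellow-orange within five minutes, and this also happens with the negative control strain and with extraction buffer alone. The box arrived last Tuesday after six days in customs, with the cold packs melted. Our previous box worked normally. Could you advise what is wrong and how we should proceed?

The kit was most likely damaged by heat during the customs delay. Please stop using this box, as it needs replacing. In this type of test, the carbapenem substrate can break down with heat or moisture into acidic products, turning the indicator yellow without any enzyme present. The colour change with buffer alone shows that your isolates are not the cause.

The less likely possibilities are contaminated or acidified extraction buffer, or a faulty lot. If you have any in-date reagents from the previous box, run the old buffer with the new wells and the new buffer with the old wells, without bacteria. The failure should follow the damaged component, although both may be affected. There is no need to delay replacement for this check.

We recommend the following steps:

- Treat all results from this box as invalid. Review any reported since last Tuesday, issue corrections, and tell the clinicians and infection prevention team, since treatment or isolation may have changed.

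- Quarantine the box at its labelled storage temperature and keep the packaging. Please do not adjust the pH or shorten the reading time, because neither restores degraded substrate.

- Send us the lot and order numbers, photographs of the control wells and any shipping or temperature records with your replacement request. Include your customs broker's details so that clearance paperwork can be prepared before dispatch.

- Retest the affected isolates by lateral flow, PCR or your reference laboratory. For Enterobacterales, mCIM is an inexpensive overnight alternative. Fully susceptible isolates are unlikely to be producers, but prioritise any with a meropenem MIC above 0.125 mg/L, as OXA-48-like producers can test susceptible.

When the replacement arrives, check that it is still cold and run a buffer blank with positive and negative controls before patient testing. The blank and negative control should stay red for the full reading time. If either changes, contact us so that we can investigate the lot and your consumables.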